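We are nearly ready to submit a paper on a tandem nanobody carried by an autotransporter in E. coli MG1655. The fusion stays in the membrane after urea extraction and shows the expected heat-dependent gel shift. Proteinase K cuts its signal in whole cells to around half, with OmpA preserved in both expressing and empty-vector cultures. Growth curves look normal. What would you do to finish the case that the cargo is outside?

Measure SurA in the very samples where the fusion is being digested. This soluble periplasmic chaperone reveals protease entry that OmpA can miss. With a troublesome construct, close to half the SurA may vanish while about nine tenths of OmpA persists, which would explain your result without any display. The empty vector imposes no comparable stress, and your urea and heating tests establish only that the barrel is inserted and folded.

Run paired mock and protease samples in replicate (100 µg/ml, 37 °C, 30 minutes, then PMSF), and express each treated band as a fraction of its mock partner. The cargo counts as exposed only if the fusion's fraction is convincingly lower than SurA's. Should they fall together, the manuscript must say that exposure was not demonstrated. Heavy SurA loss calls for a qualitative statement and a repeat at lower induction.

Next, add surface immunofluorescence without permeabilization, using one displayed and one periplasmic control. A negative alone could mean a masked epitope. Take phase-contrast images too, because stressed, elongated cells can produce normal growth curves.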